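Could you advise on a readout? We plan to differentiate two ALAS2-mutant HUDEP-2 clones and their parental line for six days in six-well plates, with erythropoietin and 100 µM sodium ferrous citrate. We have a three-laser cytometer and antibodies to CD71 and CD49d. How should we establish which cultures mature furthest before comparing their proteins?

Both antibodies would be reporting from cells with the same metabolic defect. When one circumstance can distort two tests, a matching answer may simply be the same mistake twice. A sugar can fail both tethered-sugar and competition assays yet bind a protein well, because neither detects a separate pocket that accepts only the free sugar.

Your common circumstance is heme deficiency with iron loading. In these mutants, CD71 and CD49d can both drop below wild type while the cells are less mature, so you could report acceleration where there is impairment. The evidence is limited and the mechanism unproven.

Don't count CD49d as confirmation of CD71. Take the direction from blind scoring of May-Grünwald-Giemsa cytospins, relying on cell size and nuclear condensation. Differentiate parallel wells with 1 mM 5-aminolevulinic acid and restage them. More heme, more mature forms and fewer ring sideroblasts on Prussian blue would support a heme-dependent defect. For the protein work, skip marker sorting and harvest extra wild type around day 4.5, checking that it looks no more mature than the day 6 mutants.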